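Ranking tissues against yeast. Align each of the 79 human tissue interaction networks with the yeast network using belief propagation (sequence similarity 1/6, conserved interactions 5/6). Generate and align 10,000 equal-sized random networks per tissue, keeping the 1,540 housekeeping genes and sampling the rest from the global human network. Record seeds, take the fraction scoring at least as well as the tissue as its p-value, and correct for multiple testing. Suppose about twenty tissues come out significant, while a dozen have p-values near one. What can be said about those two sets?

I start with what the null holds fixed. Each random network matches its tissue in size and contains the same 1,540 housekeeping genes, so neither size nor the shared conserved core explains an extreme result. The comparison asks whether the tissue's remaining genes, with their interactions, align to yeast better than a random selection would.

I wonder whether the 1/6 to 5/6 weighting decides who lands in each set. For that to happen, sequence similarity and conserved interactions would have to pull in opposite directions relative to the null. But they tend to move together, since more genes with good yeast counterparts provide more opportunities for conserved edges. The same weights also apply to the tissue and its random networks. Reweighting could shuffle borderline tissues, but moving one from beating nearly all its random networks to losing to nearly all would require a strong disagreement between the components. I think that is unlikely for these extremes, and comparing the two component scores with their null distributions would reveal any exception.

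I also consider whether 10,000 draws give enough resolution. The smallest resolvable p-value is about 0.0001, below even the Bonferroni threshold of roughly 0.0006 for 79 tests. That is sufficient for calling significance, although tissues tied at the floor need standardised scores to order them.

I would therefore read the twenty as significantly more yeast-like than equal-sized random networks sharing the housekeeping core, making them the best candidates for modelling in yeast by this measure. The dozen lie at the opposite extreme: almost every random network aligns at least as well, so they are the least yeast-like relative to their nulls, plausibly because their other genes serve animal-specific functions. They still share the conserved core, and calling them significantly less similar requires the corresponding corrected lower-tail test, which the same simulations supply.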